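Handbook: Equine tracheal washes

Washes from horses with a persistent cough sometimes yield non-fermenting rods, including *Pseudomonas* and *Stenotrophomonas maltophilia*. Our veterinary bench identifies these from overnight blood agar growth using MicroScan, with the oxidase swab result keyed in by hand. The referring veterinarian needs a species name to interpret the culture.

The hand-keyed oxidase result deserves attention wherever *S. maltophilia* is possible, because some products read it positive, which alone can rename it.

1. Try two manufacturers' products on standard controls and several confirmed *S. maltophilia*. Controls alone cannot expose this sparsely documented difference.
2. Adopt the one that leaves this species negative yet detects positive controls, so disagreements have an agreed answer.
3. Cross-check questionable positives with the other brand, since the same swab would repeat its bias.
4. Recompute the biotype with the adopted product's reading and original wells. Let double positives stand, as they can be genuine.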